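Can a protein be altered in only one respect? Prolines are placed in the herpes surface protein gB to prevent collapse into its spent form. They also cost it the closed form that microscopists want to image, probably because both forms need the same straight helix.

Similarly, cells with a scarce, shortened version of the methylating enzyme DNMT1 can keep a gene methylated and silent, yet drugs that leave methylation untouched now activate it strongly. The enzyme probably recruits other silencing proteins poorly. Both alterations reach beyond their purpose, and mislead anyone who reads the outcome by that purpose alone.

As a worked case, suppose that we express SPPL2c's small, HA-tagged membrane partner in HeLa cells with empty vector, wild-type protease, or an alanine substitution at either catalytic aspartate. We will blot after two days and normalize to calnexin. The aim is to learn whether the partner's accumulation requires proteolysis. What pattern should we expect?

Like the gB helix, the aspartates are needed for two things, and as suspected for DNMT1, the overlooked one is holding another protein. They help SPPL2c bind and protect its uncleaved partner. Expect accumulation with wild type and little with either mutant. This looks like two independent proofs that proteolysis is required, but both contain the same confound.

To separate the functions, add a PAL-motif mutant, which keeps both aspartates. Verify normal expression and localization, and no cleavage of a known substrate. From partner levels, calculate R = (mutant − vector)/(wild type − vector), with its uncertainty across replicates. Measure binding by co-immunoprecipitation, corrected for partner recovered. An R near one for the PAL mutant shows that cleavage is dispensable, while low R and weak binding for the aspartate mutants point to protection at the active site.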